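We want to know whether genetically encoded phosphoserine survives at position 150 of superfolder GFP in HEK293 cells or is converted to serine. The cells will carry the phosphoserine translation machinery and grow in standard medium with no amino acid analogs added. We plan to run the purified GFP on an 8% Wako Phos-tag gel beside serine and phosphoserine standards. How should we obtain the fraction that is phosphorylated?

Start from what the sample can contain. Molecules that keep their phosphate are slowed by Phos-tag, while those that lose it run as serine GFP. Early in the run these populations overlap, so their shared band gives only their sum. To obtain a ratio, you need two separate intensities, which means allowing the gap to develop.

A short run is useful when measuring the CH2 phosphonate analog at this site, because that form lies far above the other two before they divide. Your cells receive no analog. There is no such band to score or keep sharp, and stopping early would hide the difference you want.

Run the gel until the serine and phosphoserine standards are clearly apart. Measure the background-corrected band P at the phosphoserine position and the faster band U. Then the phosphorylated fraction is P / (P + U).

Other residues inserted at the amber codon can contribute to U, so use tandem mass spectrometry before attributing all of it to phosphate loss. Use the usual long run and report that ratio.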